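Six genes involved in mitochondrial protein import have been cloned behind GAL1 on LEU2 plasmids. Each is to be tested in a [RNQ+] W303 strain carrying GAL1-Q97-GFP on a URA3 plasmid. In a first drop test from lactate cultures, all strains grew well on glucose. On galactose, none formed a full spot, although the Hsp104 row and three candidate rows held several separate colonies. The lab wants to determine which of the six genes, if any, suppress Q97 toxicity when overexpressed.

Strongly expressed Q97 aggregates in roughly half of expressing cells by four hours and almost all by six. The design follows from that timing.

A suppressor sharing the same inducer has only this short window. If a spot receives N cells and a fraction p become protected in time, it yields about N × p colonies. Small p gives separate colonies even for Hsp104, so demanding a full spot produces false negatives.

Spontaneous escape should also occur with empty vector. Colonies recurring only with a candidate therefore carry information. Moreover, time in liquid galactose should let protected cells arise and multiply, probably through gradual Rnq1 seed loss, until they can fill a spot. Inactive candidates offer no such advantage. This leads to the procedure.

1. Because seed status depends on history, transform one [RNQ+] stock afresh. Grow independent transformants identically in selective lactate at 30°C, including vector and Hsp104.
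2. **Transfer a portion of each to selective 2% galactose overnight**, leaving the remainder growing in lactate.
3. Normalize densities and spot both sets in tenfold steps on selective galactose and glucose.
4. Base calls chiefly on reproducible, uniform growth above vector in the preinduced set. Death during preculture can make its glucose spots unequal.
5. Count colonies in the direct set against vector as supporting evidence.
6. Because selection also enriches unrelated escapers, retransform hits and verify Q97 expression.
7. Separate Rnq1 into supernatant and pellet. Also express each hit without Q97, comparing soluble Rnq1 with vector on days one and seven. Seed erosion would explain suppression without establishing that prion-bearing cells are protected.

This reasoning rests on narrow, qualitative evidence, and the seed explanation is largely inferred. Try both routes with the controls beforehand, tuning induction until Hsp104 grows evenly and vector remains inhibited. Avoid long passaging, since a week in galactose can increase soluble Rnq1 even in controls.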